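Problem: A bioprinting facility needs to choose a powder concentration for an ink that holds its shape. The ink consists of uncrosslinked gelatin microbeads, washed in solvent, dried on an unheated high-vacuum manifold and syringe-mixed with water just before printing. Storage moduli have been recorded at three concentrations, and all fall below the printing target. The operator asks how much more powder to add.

The usual fix is to extrapolate to a higher concentration, but these readings may reflect incomplete hydration. Even unheated, high vacuum slows wetting, so much of the mixing probably passes before beads can bond.

Rest the existing powder in water for 60 minutes, then mix with unchanged cycle count and trapped air. If stiffness rises, keep the rest and choose the concentration from the new readings. For ink that must be mixed immediately, air-dry future beads for 24 hours at 25 °C, atmospheric pressure and about 25% relative humidity, skipping the manifold entirely.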